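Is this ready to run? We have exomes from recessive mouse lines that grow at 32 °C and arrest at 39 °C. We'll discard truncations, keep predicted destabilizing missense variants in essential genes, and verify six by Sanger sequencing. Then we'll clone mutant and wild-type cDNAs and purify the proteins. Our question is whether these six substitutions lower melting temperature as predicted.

**Best answer:** False variant calls would be the usual objection, but your Sanger step answers it.

You are applying a rigid filter before testing, which misleads when the answer lies among the rejects. Stringent microarray scoring, for instance, misses real deletions covering only a few probes. Your filter could likewise discard the cause of a line's arrest, because losing a gene dispensable at 37 °C can make cells heat-sensitive.

However, you are asking about six purified proteins. Their melting temperatures will be the same whichever gene causes the arrest.

Run it as written, leaving the truncations out. Measure each mutant beside its wild type at matched concentration, in the same buffer and at the same heating rate, and report the shifts against the predictions.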